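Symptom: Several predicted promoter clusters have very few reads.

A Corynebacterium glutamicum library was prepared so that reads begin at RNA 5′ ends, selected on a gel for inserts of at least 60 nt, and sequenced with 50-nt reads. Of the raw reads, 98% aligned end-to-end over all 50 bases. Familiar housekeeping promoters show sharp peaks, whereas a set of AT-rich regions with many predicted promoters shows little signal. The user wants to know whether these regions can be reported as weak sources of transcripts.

Nearly all the raw reads already align over their entire length, so loss during alignment is not a reason to distrust these counts.

Quiet regions can be misleading when short inserts slip through size selection. Their reads continue into the 3′ adapter, and an end-to-end aligner discards them, sometimes removing about half a library. Reads with more than a few adapter bases could not have aligned as these did. This library needs no rescue by prefix matching, and you can proceed with the existing alignment.

1. Count the 5′ base of every aligned read, treating the strands separately. For a reverse-strand read, this is the highest coordinate of the alignment.

2. Where a read fits n locations equally well, add 1/n to each. Make a second table from uniquely placed reads alone.

3. Calculate enrichment as (reads in the regions / all mapped reads) / (combined region length / genome length). A value of 1 is what evenly spread reads would give.

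4. Repeat the calculation for established promoters and for non-promoter control regions. The former show what active starts look like in this library, and the latter supply the background.

5. Make the same comparison with the unique-only table to confirm that repeated sequence is not driving the result.

If the AT-rich regions lie near the controls and well below the established promoters in both tables, report that they yield few transcript 5′ ends under this growth condition. A predicted promoter need not be active in the cell. State the selected size range in the methods as usual, since the conclusion applies to the RNAs that the library captured.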